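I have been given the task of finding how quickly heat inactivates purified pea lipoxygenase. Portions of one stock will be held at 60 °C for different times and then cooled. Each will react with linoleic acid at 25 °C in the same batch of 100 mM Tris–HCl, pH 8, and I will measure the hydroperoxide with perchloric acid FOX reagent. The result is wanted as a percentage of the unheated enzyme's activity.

Tris and FOX together make me pause, because the assay's response changes with the sample's buffer and pH even with plenty of acid present. At 440 mM perchloric acid, cumene hydroperoxide in Tris yields roughly double the color at pH 10 that it does at pH 8. If I were comparing pH values, I would first test a known concentration in each.

But my only variable is heating time. Every reaction runs in one buffer batch, at one pH and temperature, and forms the same product. Each corrected signal is the same slope multiplied by a concentration, and that slope cancels when I divide by the unheated control. I don't even need a curve to convert the readings.

1. I'll heat the portions for their assigned times, cool them, and bring them to 25 °C along with an unheated portion.
2. I'll start triplicate reactions with equal volumes of enzyme and equal substrate, and include no-enzyme blanks containing the same buffer and substrate.
3. I'll stop them all after the same interval, chosen so that product is still accumulating steadily in the unheated control.
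4. I'll use one batch of FOX reagent, allow the same development time, and read every tube at the same wavelength, near 560 nm.
5. I'll make sure the strongest signal is in the linear range by seeing that a twofold dilution in the same buffer halves its blank-corrected reading. If it doesn't, I'll repeat the set with less enzyme.
6. I'll calculate remaining activity as 100 × (heated signal − blank)/(unheated signal − blank).

Those ratios answer the question as asked. I'll plot them against heating time and report how long it takes to lose half the activity.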